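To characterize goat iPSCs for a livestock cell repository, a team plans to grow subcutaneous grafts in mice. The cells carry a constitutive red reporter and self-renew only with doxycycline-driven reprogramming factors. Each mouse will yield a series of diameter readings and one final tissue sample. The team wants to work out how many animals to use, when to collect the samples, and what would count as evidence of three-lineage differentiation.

A positive slide requires that a graft forms, enough of it survives, and its lineages are recognized. Each requirement determines part of the design.

First, if grafts take independently with probability p, the chance of getting none in n mice is (1 − p)ⁿ. Assuming about half take, six mice bring that below 2%, so use at least six per group. Keep cells in 2 µg/mL doxycycline until collection, then inject 1.5 million subcutaneously, without matrix, into each NOD-SCID mouse. Tumors may need two to four weeks to emerge.

Second, and most importantly, established tissue may still require the transgenes. If withdrawal reduces diameter D to a fraction f of itself, a spherical graft retains the volume π(fD)³/6. Because f can reach one half within a week, nearly nine tenths can disappear that quickly. Two weeks on the drug and a month off risks making both D and f small, producing a false negative.

To make D large, give 2 mg/mL doxycycline in drinking water from injection until the tumor approaches 10 mm, within humane limits. Expect about seven weeks, but act on size. To protect f, allow just seven days on plain water, measuring daily. Harvest earlier if f reaches one half or the diameter reaches 5 mm, without awaiting regrowth.

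Third, immature lineages can escape recognition, and host cells can mislead. Therefore, add βIII-tubulin, smooth muscle actin and SOX17 staining to histology, and require reporter overlap for each. Follow untreated mice equally long to see whether growth needed induction.

Success demonstrates three-lineage differentiation after supported growth, without establishing complete reprogramming. The intervals derive from one chromosomally abnormal pig line, and whether differentiation requires withdrawal is unknown. Check them against your goat regression curves, and pilot longer withdrawal in additional animals if you need maturer tissue. Transgene-independent lines should receive the ordinary assay.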